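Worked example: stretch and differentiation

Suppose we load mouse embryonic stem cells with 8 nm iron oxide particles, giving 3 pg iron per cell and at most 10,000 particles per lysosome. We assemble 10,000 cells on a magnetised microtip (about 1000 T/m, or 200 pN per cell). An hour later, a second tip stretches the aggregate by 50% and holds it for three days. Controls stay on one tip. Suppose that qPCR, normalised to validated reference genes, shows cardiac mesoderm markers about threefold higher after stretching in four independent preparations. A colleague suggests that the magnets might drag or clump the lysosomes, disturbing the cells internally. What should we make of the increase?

Both groups contain the same iron load and sit on a magnetised tip, so particle exposure and magnetic assembly are shared. The second tip does change the field within the aggregate, however, so intracellular magnetic effects need not cancel exactly and their size is worth estimating.

Dragging depends on the force per lysosome. An 8 nm iron oxide particle contains roughly one attogram of iron, so 3 pg corresponds to about three million particles. A lysosome with at most 10,000 carries about one three-hundredth of the cell's load and feels at most roughly 0.7 pN of the 200 pN total. A single motor protein exerts roughly 1 to 6 pN, and lysosomes are routinely pulled by several while confined by the cytoskeleton. A slight positional bias is possible, but overriding normal transport would probably require around ten times the available force. Even doubling the gradient would fall short.

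Clumping depends on attraction between magnetised lysosomes. The force and gradient imply a maximum moment of roughly 7 × 10⁻¹⁶ A m². Two such lysosomes attract with roughly 0.3 pN when their centres are one micrometre apart, rising to a few piconewtons at half that distance. Heavily loaded neighbours that are almost touching could therefore pair, but the force falls with the fourth power of separation, making wholesale clumping unlikely. This attraction also depends on magnetisation, which levels off in strong fields, so much of any pairing would already occur in the one-tip controls.

The threefold increase is therefore best read as a real rise in cardiac mesoderm marker expression caused by stretching the aggregate. Forces that are small for each lysosome add up to roughly two micronewtons across 10,000 cells, which explains how the tissue can deform substantially with little disturbance to its organelles. Whether the increase yields more functional cardiomyocytes is a question for later differentiation assays.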